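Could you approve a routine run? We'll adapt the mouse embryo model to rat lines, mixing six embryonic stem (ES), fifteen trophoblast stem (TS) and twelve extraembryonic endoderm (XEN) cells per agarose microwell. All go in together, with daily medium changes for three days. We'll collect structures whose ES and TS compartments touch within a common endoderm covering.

I'd pause over the fact that two populations must settle on one small surface. When space is finite, more of one occupant means less room for another. Anchoring several enzymes on yeast fat droplets, for instance, can yield less product than anchoring the best alone, probably because they crowd each other.

Here the ES cluster offers the space. If rat XEN claims it first, you'll harvest few usable structures and may blame the TS line.

In mouse cells, XEN grips ES harder than TS does, and raising XEN from about five to ten per well can enclose ES and exclude TS, with no change in adhesion. Even that varies between labs, and for rat it is only a suspicion. Pair the cell types for an hour and compare contact angles: a larger angle for XEN–ES than for ES–TS suggests the same ranking. Then pilot four, eight and twelve XEN cells with the others constant. Stain on days 1 and 3, and commit to a dose that preserves ES–TS contact while eventually covering both.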